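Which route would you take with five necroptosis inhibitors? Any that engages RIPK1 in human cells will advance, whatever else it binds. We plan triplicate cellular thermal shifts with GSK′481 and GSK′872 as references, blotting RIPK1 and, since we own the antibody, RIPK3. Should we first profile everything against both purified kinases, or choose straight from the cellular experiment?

Your blots reveal binding only if stabilization follows, and tests with an added condition overlook some true positives. Immunologists who screen T cells for division, for instance, lose some that kill tumours without multiplying.

That may well happen on your RIPK3 blot. GSK′872 binds the purified kinase, yet leaves its cellular curve unchanged, and the reason isn't known. A dual inhibitor could thus appear selective.

To spoil your choice, though, the missed binding would have to count in it, and you'll advance dual and selective compounds alike. Take the second route. Treat at 20 µM for an hour, heat for three minutes across 44–52 °C, and advance those that stabilize RIPK1, as GSK′481 does.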